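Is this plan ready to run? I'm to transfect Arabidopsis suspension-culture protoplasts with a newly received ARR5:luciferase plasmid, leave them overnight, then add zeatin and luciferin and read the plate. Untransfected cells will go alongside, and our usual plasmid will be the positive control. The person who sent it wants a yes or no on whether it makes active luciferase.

A failed transfection could mimic a dead plasmid, but the positive control would expose a bad batch of cells or reagents.

What catches my eye is the night between DNA and hormone. A reporter that collects in advance can hide a later increase. With this one, overnight rest raises basal light and obscures most cytokinin induction, probably through accumulated enzyme. That is why inhibition assays start at about six hours, with ARR2 added to strengthen the weak response.

The harm arises only if I need to separate induced light from basal light, and here I don't. Either kind proves that the plasmid makes active enzyme. Induction may well be masked tomorrow, but extra basal light only widens the gap from untransfected cells.

I'll run it as written, and answer yes if the new plasmid gives light clearly above the untransfected wells.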